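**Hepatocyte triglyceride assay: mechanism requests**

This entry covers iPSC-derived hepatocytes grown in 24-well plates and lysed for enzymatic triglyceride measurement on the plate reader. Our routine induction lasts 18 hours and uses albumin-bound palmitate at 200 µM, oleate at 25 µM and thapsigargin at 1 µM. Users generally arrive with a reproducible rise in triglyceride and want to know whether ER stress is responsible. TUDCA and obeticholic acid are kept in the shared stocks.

1. **Prepare media with 0, 50, 100 and 200 µM palmitate.** This step matters most. The routine load can abolish any visible response to the chaperone TUDCA, so designate 0 and 50 µM as the main tests.

2. **Include 25 µM oleate in all four.** Without supplied fat, thapsigargin leaves little triglyceride to reduce.

3. **Split each medium four ways.** Use no drug, 1 µM thapsigargin, 500 µM TUDCA, and both, giving TUDCA first. The no-drug wells are essential because fatty acids can account for half or more of the high-load reading.

4. **Add carrier, TUDCA-only and thapsigargin-only controls.** These establish baselines and make 19 groups, or 57 wells in triplicate.

5. **Consider extra wells with 20 µM obeticholic acid, started 24 hours early.** This FXR agonist lowers lipid even in the full mixture, showing that the assay can register a decrease.

6. **Harvest parallel wells at about 4 hours for CHOP and spliced XBP1.** These transcripts may subside by the endpoint. If TUDCA fails to reduce them, a flat triglyceride result is uninformative.

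7. **Measure triglyceride at 18 hours and normalize to cell number.** Count nuclei on a sister plate so that cell loss is not mistaken for protection.

8. **Calculate two ratios per load.** Call the fatty-acid-only value F, the value with thapsigargin S, and the value with both drugs R. The stressor supplies (S − F)/S of the total, and TUDCA reverses (S − R)/(S − F) of that portion. The second ratio becomes unstable as S approaches F. Note whether TUDCA also lowers triglyceride without thapsigargin.

9. **Repeat independently at the lowest load that clearly separates S from F.** The suggested concentrations have narrow support, so recheck them whenever the cells or albumin ratio change.

10. **Report the conclusion by load.** Rescue only at low palmitate supports an ER stress contribution there, but falls short of proof because TUDCA has other effects.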